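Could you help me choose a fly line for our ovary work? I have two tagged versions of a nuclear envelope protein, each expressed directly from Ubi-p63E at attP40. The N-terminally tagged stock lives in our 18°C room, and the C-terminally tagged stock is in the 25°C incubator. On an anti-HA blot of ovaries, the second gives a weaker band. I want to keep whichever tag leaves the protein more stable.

Keep both until you have reared them side by side, at one temperature and with equal copy number. Your blot compares incubators as well as tags.

GAL4/UAS experience suggests that the cool stock was at a disadvantage, but Ubi-p63E can give more protein at 18°C than at 25°C. This is known for MSL1 and MSL2 expressed together at 86Fb, and it matters whenever flies are grown cool, whether for stock keeping or polytene spreads. The size of the effect is unsettled, and your protein and site need their own test.

1. Raise both lines at both temperatures, in at least three independent rearings.
2. Blot ovaries from females of comparable maturity beside a twofold dilution series.
3. Divide each HA signal by its loading control. For each line, calculate R as the 18°C value divided by the 25°C value.
4. Calculate a confidence interval for log R across rearings. An interval wholly above zero supports an increase in the cold.

Rank the tags only within a temperature, preferably the one your ovary experiments will use.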